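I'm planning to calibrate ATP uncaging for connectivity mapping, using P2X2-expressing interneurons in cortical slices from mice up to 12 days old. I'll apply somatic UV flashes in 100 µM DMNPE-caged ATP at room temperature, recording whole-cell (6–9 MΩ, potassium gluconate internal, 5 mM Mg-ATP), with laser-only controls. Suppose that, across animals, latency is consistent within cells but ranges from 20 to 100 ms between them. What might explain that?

Let's treat latency as the time needed to open P2X2 channels and charge the membrane to threshold. As a rough estimate, moving 50 pF through 25 mV takes 1.25 pC, so a net 60 pA gets us there in about 20 ms and 12 pA in about 100 ms. Modest differences in receptor current, capacitance and resting potential can cover our whole range. Over the first twelve days, all of these change, and receptor expression has had different times to build up. Cell depth also alters the UV dose.

Standard whole-cell practice suits larger, mature neurons and assumes that the seal and dialysis disturb them little. Ours are small, with input resistances that can reach a gigaohm, so seal leak could depolarise the youngest and shift their timing. But to explain the spread, recording would have to change latency severalfold, differently in each cell, and then hold steady. Progressive washout should produce drift, which we don't see, and P2X2 is gated directly without a soluble messenger. With good seals, we would expect a smaller offset.

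The usual internal also assumes that cells ignore ATP escaping from the pipette, and ours won't. At 5 mM, it can activate P2X2 during the approach. However, the leak ends on sealing, and P2X2 desensitises slowly and recovers over minutes. Lingering desensitisation should show up as latencies shortening over trials, so stable responses argue against it. A brief, low-pressure approach and a few minutes' recovery should suffice.

The likeliest explanation is real variation between cells in P2X2 expression and excitability, reflecting age and interneuron subtype, with some contribution from depth. We can plot latency against those properties and calibrate by age. For mapping, our detection window should cover the full 20 to 100 ms, plus synaptic delay and any later spikes.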